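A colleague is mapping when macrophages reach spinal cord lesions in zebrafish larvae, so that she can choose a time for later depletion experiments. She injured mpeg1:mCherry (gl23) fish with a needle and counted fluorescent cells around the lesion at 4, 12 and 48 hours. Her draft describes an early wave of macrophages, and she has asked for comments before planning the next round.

Counts like these arise from every cell that makes mCherry, and in gl23 that includes some neutrophils. Because neutrophils arrive early, they could account for part of her first wave.

She should repeat the series in fish that also carry mpx:GFP (i114), setting thresholds on single-transgenic siblings. Within a fixed region, she should inspect individual slices and tally red-only cells (R), green-only cells (G) and cells evenly filled with both colors (D). Red cells with green inclusions stay in R. Her macrophage curve is then R, and her neutrophil curve is G + D. Her original approach overcounts by D/R.

At six-hour tail wounds, double-positives make up about a seventh of labeled cells with these lines, but only a couple of percent with the reporter colors swapped. Those figures are thinly supported and may not transfer to spinal cord, so she needs D/(R + G + D) at each timepoint. If the early wave persists in R, she can confirm it with a csf1r reporter, excluding pigment cells.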